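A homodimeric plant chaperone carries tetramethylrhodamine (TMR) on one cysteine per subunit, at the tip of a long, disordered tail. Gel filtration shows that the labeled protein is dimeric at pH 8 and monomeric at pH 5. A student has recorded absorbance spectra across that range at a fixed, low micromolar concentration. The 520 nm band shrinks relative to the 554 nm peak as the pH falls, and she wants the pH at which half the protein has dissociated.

Start from the source of the signal. Two TMR molecules absorb near 520 nm when they stack face to face as an H-dimer, which requires them both to meet and to align. With short tethers in a rigid bundle, alignment can be the limiting requirement. Loosening may then increase stacking even as the sites separate, and proximity must be read from homo-FRET anisotropy.

Here the dyes sit on long, disordered tails, so they can already turn freely, and dissociation takes their partners out of reach. The usual reading applies: less stacking means less assembled protein.

1. Let f be the fraction of subunits in protein dimers. Each spectrum is a population-weighted sum of the assembled and dissociated spectra.

2. After subtracting buffer and correcting for dilution, call the assembled absorbances a1 at 520 nm and b1 at 554 nm. Call the dissociated values a0 and b0. Then A520 = f·a1 + (1−f)·a0, and A554 = f·b1 + (1−f)·b0.

3. Define R = A520/A554, with plateau values R1 = a1/b1 and R0 = a0/b0. Substituting and collecting terms gives f·b1·(R1−R) = (1−f)·b0·(R−R0).

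4. Set q = b1/b0 and solve to obtain f = (R−R0)/[(R−R0) + q·(R1−R)]. The factor q matters because stacking also lowers the 554 nm peak, so the raw ratio is not linear in f.

5. Take both plateaus from the same labeled batch as the titration. Protein dimers carrying only one dye are then already accounted for in the endpoint spectra, provided labeling does not appreciably alter assembly.

6. Calculate f at every pH, fit a sigmoid, and read off the pH where f = 0.5.

Report that midpoint with the protein concentration, since dissociation depends on it. The spectra she already has are enough for this question.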